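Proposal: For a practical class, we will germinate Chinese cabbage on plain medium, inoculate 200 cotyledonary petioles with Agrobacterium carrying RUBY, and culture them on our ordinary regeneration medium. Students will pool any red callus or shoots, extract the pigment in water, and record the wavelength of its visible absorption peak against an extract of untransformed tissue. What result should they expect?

Review: This plan infects tissue while keeping conditions meant for healthy tissue, which can reduce how much grows back. Chinese cabbage may well lose about half its shoots. Where yield matters, the response is to germinate seed on 50 µM tenoxicam, which probably lowers defences before infection, and to try higher NAA on inoculated explants.

For that loss to mislead you, though, the answer would have to depend on shoot number. Your students will measure a wavelength, which is a property of the pigment, and red callus serves as well as a shoot. Less material may give a lower peak, but will not move it. Expect the betalain peak at roughly 535 nm. Keep the plain germination medium and ordinary hormones, and run the class as written.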